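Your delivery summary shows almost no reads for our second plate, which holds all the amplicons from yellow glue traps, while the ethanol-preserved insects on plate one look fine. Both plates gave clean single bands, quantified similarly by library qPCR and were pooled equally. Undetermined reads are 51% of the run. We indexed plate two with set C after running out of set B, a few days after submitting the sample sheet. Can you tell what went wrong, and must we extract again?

Almost certainly, the sample sheet still lists set B for plate two, so its set C reads went into Undetermined. You shouldn't need to extract again, or even resequence. That plate was half the pool, which matches the 51% unassigned, and the clean bands and normal library qPCR argue against any trouble from the glue.

The quickest confirmation is to ask the sequencing facility for the most common unknown barcodes, listed in Top_Unknown_Barcodes.csv from BCL Convert or in the bcl2fastq report. You should see abundant set C pairs, roughly one for each sample on plate two.

Send the facility a corrected sheet covering both plates, with each sample's well, its actual i7 and i5 indexes, and the exact kit name and version. Ask them to demultiplex again from the raw run folder, and do it today, as those files are often kept only briefly. If they have gone, the Undetermined FASTQs can usually be split using the indexes in the read headers. Check too that nobody else in the lane used set C, since samples with identical index pairs can't be separated by index.

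If the corrected sheet doesn't recover the reads, compare it directly with the unknown barcodes. A matching i7 with an unmatched i5 usually means that the i5 needs entering as its reverse complement, because the required orientation depends on the instrument and software. Pairs from another set just need another correction to the sheet. Only if the index reads themselves are unreadable would I resequence, re-indexing your saved first-round PCR products if necessary.

Once the reads are assigned, Undetermined should fall to roughly your PhiX share plus a few percent. Before analysing them, check that your blanks and any positive control appear in the expected wells, which will catch a rotated plate or a mistake in the new sheet.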